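An empty small RNA profile does not show that mosquito cells are virus-free

A cultured mosquito cell stock can test positive for densovirus by RT-PCR yet yield no detectable densoviral small RNAs, even while another positive stock of the same line yields abundant viral piRNAs. Screening by small RNA sequencing alone can therefore miss the virus completely. Test your own stock by RT-PCR before calling it clean. Strong microRNA and transposon piRNA signals show only that the library worked.

Stocks from different laboratories are not a like-for-like comparison, since culture history, other resident viruses and RNA preparation can all differ. One possible reason for the contrast is that viral sequence integrated into the host genome supplies the piRNAs in some stocks. Alternatively, a stock without reads may carry little or weakly transcribed virus, or a variant that strict read mapping misses. A direct test is the right next step whichever applies.

1. Split total RNA into untreated, DNase I-treated and RNase A-treated aliquots, because densoviral DNA can carry over into RNA preparations. Digest 10 µg RNA for 30 minutes at 37°C, heat to 65°C, then extract with phenol–chloroform and precipitate with isopropanol.
2. Make random-primed cDNA and amplify two viral regions and a host control, such as a ribosomal protein gene. Include a known positive, a no-template control and a control without reverse transcriptase.
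3. Check that both viral amplicons agree. Signal that survives DNase and requires reverse transcriptase indicates transcripts. Signal that survives RNase indicates DNA, which you can also test by PCR on extracted DNA.
4. Record infection status and small RNA response separately. With only a negative library, write "undetermined; no viral small RNAs detected."

If you need to distinguish active infection from integrated sequence, which also amplifies, plot any viral reads by position and strand, separating 18–23 nt from 24–32 nt reads. Mostly antisense piRNAs from a limited region suggest an integrated fragment, and the first thing to try is PCR outside that region, although this cannot exclude a full-length insertion.

The complete miss is known for densovirus in a stock of Anopheles gambiae Mos55 cells, and how often it happens is uncertain. Check before relying on an empty profile for other lines or viruses. Sequencing remains useful for discovery and reveals many persistent infections, including densoviral ones. In an Aedes aegypti cell line acutely infected with dengue or Zika virus, viral small RNAs track viral RNA levels.

By default, test each stock directly and treat a confirmed positive as infected, whatever its library shows. Reserve "virus not detected" for a negative direct test with working controls.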